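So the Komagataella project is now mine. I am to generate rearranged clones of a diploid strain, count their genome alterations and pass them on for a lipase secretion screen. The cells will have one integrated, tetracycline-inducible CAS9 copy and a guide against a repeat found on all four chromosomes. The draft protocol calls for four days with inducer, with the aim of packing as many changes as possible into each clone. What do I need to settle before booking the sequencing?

I need to find out whether four days buys anything. In hybrid diploid budding yeast of the Saccharomyces kind, with one inducible CAS9 copy targeting Ty1, days of induction kill nearly everything, and most survivors lack CAS9. They average about three alterations, much like briefly induced cells, most of which live. That isn't established for my strain, but if it carries over, I would sacrifice my library for nothing.

I'll split one culture into uninduced, 4-hour and four-day portions, compare colony counts, and test about 20 four-day survivors for CAS9 by PCR.

If survivors are rare and mostly negative, I'll try pulses first and still sequence those survivors, counting the CAS9-removing event separately. If they are rare but positive, I'll test whether they still cut and try pulses for better survival. If survival is high, I'll confirm cutting, sequence a few clones per group and keep long induction only if it adds alterations.

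My benchmate asks, "Does anyone know why the gene goes missing?"

In Saccharomyces it goes by recombination or chromosome loss. Cutting probably drives that, though induction might instead select cells that already lacked it. My comparison is useful either way, so I'll run it before booking.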